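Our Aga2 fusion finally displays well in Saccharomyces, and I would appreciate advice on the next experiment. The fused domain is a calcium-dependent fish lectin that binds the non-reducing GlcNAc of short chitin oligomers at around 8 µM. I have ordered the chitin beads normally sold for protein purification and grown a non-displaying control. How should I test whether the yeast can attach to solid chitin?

Give some of the beads a partial chitinase digestion first. As sold, they may expose too few chain ends for several lectins to engage together, so even well-displaying yeast can wash off. Internal cuts supply additional ends.

Titrate mixed endo- and exochitinases, keeping the beads intact, then rinse away the competing soluble sugars. Compare both strains on digested and untreated beads in medium containing 10 mM CaCl₂. Expect strong attachment only where display and digestion coincide. Support for this is narrow, so let the untreated beads show whether your lectin needs the treatment.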